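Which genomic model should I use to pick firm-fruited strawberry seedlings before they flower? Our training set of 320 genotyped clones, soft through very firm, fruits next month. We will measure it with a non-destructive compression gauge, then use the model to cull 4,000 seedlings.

First, have trained assessors give each berry separate nine-point scores for skin (thumb rub) and flesh (gentle squeeze), after gauging it. These can carry far more genetic signal than compression, and changing models won't restore what the measurement missed. Adjust for picking date and assessor. Compare all three traits on heritability and on prediction of held-out clones over about 100 random 80:20 splits. The evidence for hand scoring is limited, so this check matters. Cull on predicted skin and flesh scores unless the gauge does at least as well on both criteria.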